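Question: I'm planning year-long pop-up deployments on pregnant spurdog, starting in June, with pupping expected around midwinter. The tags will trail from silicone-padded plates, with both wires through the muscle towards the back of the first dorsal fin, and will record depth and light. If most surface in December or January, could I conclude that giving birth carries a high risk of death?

Best answer: Two clocks start together in your design, one for the biology and one for wear on the attachment. A fastener that pulls on soft tissue month after month can gradually escape from it, and if all are fitted at once, their failures can look like a seasonal event.

Wires in that part of a spurdog do work outwards, probably under drag, and can release tags after six to seven months. Counting from June, that is exactly your pupping season. Surfacing dates alone could have you reporting healthy mothers as dead. A long spell at constant depth can indicate death, whereas a floating tag with its plates and harness suggests pull-through.

You can make the result easier to interpret by fitting the plates further forward. Send the front wire through the cartilage at the base of the first dorsal spine, which on the small amount of evidence available can hold for a year. Keep the rear wire parallel, in muscle. Rehearse on a similarly sized carcass, so that your needle passes clear of both the hard spine and the vertebral column.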